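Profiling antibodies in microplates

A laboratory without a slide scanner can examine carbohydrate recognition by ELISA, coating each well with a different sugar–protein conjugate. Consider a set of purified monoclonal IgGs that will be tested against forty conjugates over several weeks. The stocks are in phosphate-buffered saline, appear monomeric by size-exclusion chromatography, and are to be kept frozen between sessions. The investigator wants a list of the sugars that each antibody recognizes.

Saline alone seems the cleanest storage medium, but freezing in it can give IgG new binding activity. Because only certain conjugates attract the damaged protein, the result resembles true specificity, and the chromatogram often stays normal.

Protection must therefore precede the first freeze. Measure the concentration and save some unfrozen antibody for prompt testing. To nine volumes of the remainder, add one of 10% bovine serum albumin, which gives 1% albumin and lowers the IgG concentration by a tenth. If labeling or absorbance measurements will follow, use 0.2 M trehalose instead. Freeze single-use portions quickly and hold them at −80 °C.

Quality is then judged in the wells. Take an IgG directed against a protein, freeze and thaw part of it repeatedly without additive, and compare that with its fresh counterpart. Conjugates that gain signal are indicators of damage. This comparison is necessary because the effect is documented only narrowly, on microarrays. Also run control IgG stored exactly like the samples. Binding confined to indicator wells warrants retesting with fresh antibody.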